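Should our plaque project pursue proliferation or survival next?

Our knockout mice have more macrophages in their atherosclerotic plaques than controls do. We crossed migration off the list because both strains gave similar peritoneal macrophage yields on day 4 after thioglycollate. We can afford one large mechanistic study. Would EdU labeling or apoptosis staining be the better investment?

**Best answer:** Choosing now could make you blame growth or survival for cells that simply fail to leave. Normal thioglycollate yields can conceal poor migration, possibly because slower entry offsets slower exit. How commonly this happens is unknown, so test it before spending the budget.

On day 4 after thioglycollate, randomly give each strain intraperitoneal PBS or lipopolysaccharide (LPS, 1.25 µg in 250 µL), using a batch that clearly depletes control lavages. Count live macrophages after four hours. Divide the LPS geometric mean by the PBS geometric mean within each strain, then divide the knockout ratio by the control ratio. Get its confidence interval from the strain-by-treatment interaction on log counts.

Whatever you find, also put LPS-naive macrophages through transwells, analyzing basal and MCP-1-driven movement separately.

An interval wholly above 1, together with reduced transwell movement, puts migration back on your list, although its role in plaques would still need testing. Give it lower priority only when both assays show equivalence within limits fixed in advance.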